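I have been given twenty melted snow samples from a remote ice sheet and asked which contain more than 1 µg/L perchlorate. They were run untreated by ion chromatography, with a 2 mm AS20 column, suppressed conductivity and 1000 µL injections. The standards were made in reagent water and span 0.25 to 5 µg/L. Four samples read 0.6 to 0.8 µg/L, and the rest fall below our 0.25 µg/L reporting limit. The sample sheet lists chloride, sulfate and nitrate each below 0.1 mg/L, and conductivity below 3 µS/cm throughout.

The major anions are each below 0.1 mg/L, and that conductivity leaves no room for much carbonate either. This snow is very nearly the same water as my standards.

That matters because a full millilitre injected for perchlorate near 1 µg/L would normally worry me. In tap water, tens of mg/L of chloride and sulfate help form a large early peak, and perchlorate rides on its tail, where it is distorted and hard to integrate. It can read 30–50% low against reagent-water standards, with greater losses at larger volumes and lower concentrations. A repeatable 0.7 µg/L could then be an exceedance. Experience of this differs between labs, so for such water I would check my own system by comparing a spiked sample with an equal standard.

Here the chloride and sulfate are hundreds of times lower, so there is nothing to build that tail. The ordinary calibration applies, and I will work through the batch as usual.

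1. I will confirm that the reagent and field blanks are clean, since contamination matters in samples this dilute.
2. I will check that the calibration and the low check standard meet our normal criteria.
3. I will look over the four chromatograms for the right retention time, a level baseline and sensible integration, and review the routine duplicates and spike.
4. I will calculate each concentration as (peak area − intercept) / slope.
5. I will compare each value with 1 µg/L, allowing for our usual uncertainty.

I see no reason to shrink the injection, which would cost sensitivity, or to use cleanup cartridges, which could lose some perchlorate. No recovery correction is called for. Provided the routine checks pass, I will report the four values as measured, the other sixteen as below 0.25 µg/L, and none as above the threshold.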